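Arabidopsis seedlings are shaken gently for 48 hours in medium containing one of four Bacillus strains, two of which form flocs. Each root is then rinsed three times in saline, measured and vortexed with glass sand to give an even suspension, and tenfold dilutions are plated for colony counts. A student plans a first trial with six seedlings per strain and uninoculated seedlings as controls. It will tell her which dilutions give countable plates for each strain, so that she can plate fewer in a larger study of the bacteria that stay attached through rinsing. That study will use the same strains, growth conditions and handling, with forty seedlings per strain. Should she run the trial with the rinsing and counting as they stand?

A colony represents one viable cell, spore or clump that stayed with the root through three rinses and then went into suspension. The trial only needs to show which dilutions make those countable for each strain.

My first concern is the flocs. They could lodge on roots and survive rinsing, raising counts without direct adhesion to the root surface. But the larger study concerns bacteria that stay attached through rinsing, and it will use these same rinses. Whatever is retained then should be retained now. Harsher washing in the trial would risk pointing her to the wrong dilutions.

Clumps could also make many cells read as one colony, or make the dilution series erratic. Vortexing with sand gives an even suspension, though, which deals with uneven sampling. Any small aggregates, or cells left on root fragments, would lower counts in the same way in both experiments. That could bear on how she words a comparison of strains later, but it won't alter which plates are countable.

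Carryover from the medium is similar. If each rinse dilutes the adhering liquid even fiftyfold, three give about a hundred-thousandfold reduction, and any remainder will be present in the main study too. The uninoculated seedlings will reveal background contamination.

Are six seedlings enough? They won't capture the extremes among forty, especially if floc retention is patchy. However, a countable plate spans about a tenfold range, so she only needs the order of magnitude and a rough idea of the spread. Six per strain should give that, and a strain that varies widely will simply keep more dilutions. Root length is measured, and identical growth conditions should give comparable root sizes.

I find nothing that would make the trial mislead her about the study it is meant to prepare for. She should run it with the rinsing and counting as they stand.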